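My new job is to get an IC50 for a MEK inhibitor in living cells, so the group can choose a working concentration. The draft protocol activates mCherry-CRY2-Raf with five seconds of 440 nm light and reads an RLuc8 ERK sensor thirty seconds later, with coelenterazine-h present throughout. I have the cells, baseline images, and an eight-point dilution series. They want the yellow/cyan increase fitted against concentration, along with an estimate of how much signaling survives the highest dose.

That flash could create apparent drug-resistant signaling. Light near 440 nm reversibly dims this reporter, and thirty seconds falls inside its roughly two-minute recovery. Fractional losses c in cyan and y in yellow multiply my ratio by (1 − y)/(1 − c), so losing a tenth of cyan alone would add about 11% even with MEK fully blocked.

I'll stimulate for 100 ms at 490 nm instead, filtering out shorter wavelengths and confirming mCherry recruitment. Before fitting anything, I need that pulse to leave the ratio unchanged in substrate-loaded sensor cells lacking CRY2.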